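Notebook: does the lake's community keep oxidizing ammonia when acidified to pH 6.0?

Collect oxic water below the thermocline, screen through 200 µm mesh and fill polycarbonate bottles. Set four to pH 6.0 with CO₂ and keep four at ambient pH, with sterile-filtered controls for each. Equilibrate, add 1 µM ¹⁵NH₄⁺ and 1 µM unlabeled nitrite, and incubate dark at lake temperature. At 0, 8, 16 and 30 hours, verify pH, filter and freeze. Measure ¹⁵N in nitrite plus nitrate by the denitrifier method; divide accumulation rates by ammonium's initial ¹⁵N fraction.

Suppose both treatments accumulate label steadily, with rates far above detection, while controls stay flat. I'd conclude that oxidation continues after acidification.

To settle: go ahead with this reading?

The claim is only that oxidation continues, so the important question is whether label could accumulate in nitrite and nitrate without biological ammonia oxidation at pH 6.0.

Carbon dioxide could escape and let the pH rebound, but pH is verified at every sampling. Equilibration precedes tracer addition, and steady accumulation over 30 hours argues against a brief burst before inhibition. Labeled contaminants in the tracer, or ammonium carried into the denitrifier assay, would give an offset at time zero rather than a rising signal. Abiotic conversion in solution should also appear in the filtered controls, which stay flat.

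The labeled ammonium could be assimilated or diluted by newly regenerated ammonium. Both would tend to lower the calculated rate, and neither would create oxidized label. Adding 1 µM may stimulate oxidation in ammonium-poor water, so the values may be potential rates, but the conclusion does not claim an unperturbed lake rate.

Once formed, labeled nitrite may be oxidized further, but measuring nitrite and nitrate together retains it, and the unlabeled nitrite helps protect it from consumption. Some nitrite could be lost through nitrous acid chemistry as acidified samples freeze. That could distort a precise comparison between treatments, but it would remove signal, and the observed signal is already far above detection.

Finally, cells within small particles might experience a higher local pH than the surrounding water. Those particles are part of the sampled community, so this would help explain its persistence without contradicting it.

None of these risks plausibly accounts for sustained label accumulation in the acidified bottles. Go ahead with the reading as planned: it can be held with high confidence that this community continues oxidizing ammonia at pH 6.0 over the 30 hours tested.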